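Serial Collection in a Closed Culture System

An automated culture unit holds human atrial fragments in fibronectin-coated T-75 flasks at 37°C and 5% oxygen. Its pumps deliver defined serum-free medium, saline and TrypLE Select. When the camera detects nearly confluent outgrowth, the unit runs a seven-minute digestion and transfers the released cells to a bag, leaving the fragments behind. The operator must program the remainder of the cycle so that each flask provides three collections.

The cycle should restore fibronectin after every collection that leaves tissue in culture. A program that only rinses and feeds may give one normal crop followed by very poor ones, because even brief digestion can leave the plastic poorly adhesive, probably by stripping its coating. Defined medium may supply no replacement attachment proteins. Cells continue to emerge, but they clump or retreat into the fragments.

After the transfer, program a gentle rinse to remove residual enzyme. Next, cover the surface and tissue with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, starting with about 7 mL per flask. Finally, exchange this solution for complete medium. If no reagent line is free, include 10 µg/mL fibronectin in the fresh medium instead. Subsequent images should show flattened cells advancing outward.

Evidence for this failure is limited, and it may depend on the equipment. When commissioning the unit, divide tissue from several donors by mass among plain feeding, recoating and supplemented medium. Base the schedule on viable cells per milligram and the ratio of second to first harvest.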